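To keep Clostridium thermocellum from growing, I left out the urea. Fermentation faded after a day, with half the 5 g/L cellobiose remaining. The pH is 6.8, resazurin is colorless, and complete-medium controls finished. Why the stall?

Most likely, leaving out the urea impaired fermentation as well as growth. Ammonium activates enzymes that form pyruvate in C. thermocellum, including pyruvate phosphate dikinase and malic enzyme, so losing it may slow glycolysis, though that cause is unproven. The first day's activity may have been supported by nitrogen carried over with the inoculum. Your pH, indicator and controls argue against acid, oxygen or a bad medium, and 2.5 g/L cellobiose yields too little ethanol to inhibit.

For the next attempt, keep the urea and limit sulfur instead. Omit sodium sulfate and cut cysteine to 0.01 g/L, in medium without yeast extract, sulfide or other bulk sulfates. Deoxygenate carefully, since little reductant remains. Harvest in mid to late exponential phase, wash anaerobically, and resuspend at an OD600 of 0.6 to 0.7. Expect about one doubling, then treat the start of the plateau as time zero. Include a control without cellobiose for products from stored glycogen, expect more lactate, and confirm how long activity lasts in your medium.

Measure glucose as well as cellobiose, because cleavage can make consumption look better than it is. Base rates and yields on moles of cellobiose consumed minus half the moles of glucose released. Report rates by time interval, since they still fall, rapidly at 55 °C and more slowly at 45 to 50 °C.

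To check the diagnosis, split a stalled culture anaerobically, keep one bottle untreated, and follow sugars and products for 24 hours.

- If the cells are alive but idle, restoring about 2 g/L urea should restart fermentation within hours. A rise in rate before the optical density increases suggests that the machinery was intact.

- If they have died or sporulated, urea will work only after a long lag, or not at all. Look for ghosts and spores under phase contrast, and use shorter incubations next time.

- If something else is missing or inhibitory, even urea plus a fresh inoculum will fail in the spent medium. This is the least likely outcome, and calls for remaking both media from one base.

Omitting urea may still serve for assays under a day, using five to ten times your present density in warm, reduced medium. Sample every hour or two at first, and check cell protein to confirm that growth has stopped. For a true steady state with slow growth, a chemostat at about 0.05 per hour is the better tool.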